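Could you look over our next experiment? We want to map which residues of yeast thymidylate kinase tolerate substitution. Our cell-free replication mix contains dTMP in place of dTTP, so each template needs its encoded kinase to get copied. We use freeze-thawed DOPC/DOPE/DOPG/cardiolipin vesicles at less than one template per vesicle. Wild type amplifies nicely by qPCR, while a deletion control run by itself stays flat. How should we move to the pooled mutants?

First find out whether working kinases will feed their neighbors. Phosphorylated products may escape despite their charge, making harmful substitutions look tolerated even at your low loading. An isolated deletion control cannot reveal this.

Prepare DOPC/DOPE/DOPG/cardiolipin/cholesterol at 35/25.2/8.4/1.4/30 mol% alongside your current membrane. Cholesterol makes the bilayer less permeable.

For each composition, load wild type and deletion into separate batches. After the final thaw, incubate replicates of each batch alone and of an equal mixture, all with external DNase.

Use template-specific qPCR to obtain A = E^(Ct_start − Ct_end), where E is the gain per cycle. Extra deletion amplification in the mixture signals cross-feeding. Pick the membrane with the highest A_wild-type/A_deletion and adequate DNA recovery. If substantial feeding persists, dilute or sequester the escaped product and retest.

Next, check premixed templates, reducing the DNA input if enrichment falls, and allow for several rounds.

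Expect only partial protection. The 30% figure comes from guanylate kinase and has not been optimized, so let this comparison show whether it suits thymidine nucleotides.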